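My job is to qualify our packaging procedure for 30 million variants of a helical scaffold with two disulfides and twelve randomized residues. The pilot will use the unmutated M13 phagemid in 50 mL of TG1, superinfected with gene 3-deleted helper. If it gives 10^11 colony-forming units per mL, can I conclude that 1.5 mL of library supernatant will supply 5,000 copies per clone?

I would be using a uniform population to predict a mixed one whose members can pass genes to each other. A benign construct cannot reveal what happens when harmful ones circulate. In the real library, phagemids encoding troublesome variants might enter other producers through F pili. Whether or not that is the mechanism, library titers can lie several logs below the parent's, and my 5,000 copies could really be five.

The pilot would therefore vouch only for the reagents. I'll superinfect some actual library too. If it falls short, I'll electroporate the purified pool into F-negative DH5alpha that already carries helper, collect 90 million transformants, and grow overnight at 32°C under double selection. TG1 will remain my cloning, recovery and titering strain, and I'll calculate coverage from the library's own titer.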